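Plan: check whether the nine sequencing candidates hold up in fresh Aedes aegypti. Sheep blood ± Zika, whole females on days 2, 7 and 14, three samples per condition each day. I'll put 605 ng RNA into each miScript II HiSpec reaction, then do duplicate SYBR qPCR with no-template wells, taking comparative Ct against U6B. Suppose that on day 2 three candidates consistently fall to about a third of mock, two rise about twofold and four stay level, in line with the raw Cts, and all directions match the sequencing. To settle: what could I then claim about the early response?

Every fold change rests on one reference, U6B, and infection could alter its abundance. A threefold rise in U6B would make an unchanged microRNA appear to fall to a third. For that to explain these results, though, the changes would have to arise during normalisation, and they are already in the raw Cts. With the same 605 ng in every reaction, the three falling candidates come up roughly 1.6 cycles later than mock and the two rising ones about a cycle earlier. Agreement between raw and normalised values means U6B is essentially steady on day 2. A shifting reference would also move all nine values the same way, whereas I have falls, rises and four level candidates, with directions matching sequencing that did not rely on U6B. The normalisation is sound for this comparison.

I could therefore claim that, two days after a Zika-containing blood meal, five of the nine candidate microRNAs differ in abundance from blood-fed controls: three are about threefold lower and two about twofold higher. That confirms their direction of change in independent mosquitoes by a second method. The other four show no detectable change at this time.

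I'll report each fold change with its spread across the three biological samples, averaging the duplicate wells first. The claim is that Zika exposure is followed by an early, selective change in whole-female microRNA levels, and days 7 and 14 will show whether it lasts.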